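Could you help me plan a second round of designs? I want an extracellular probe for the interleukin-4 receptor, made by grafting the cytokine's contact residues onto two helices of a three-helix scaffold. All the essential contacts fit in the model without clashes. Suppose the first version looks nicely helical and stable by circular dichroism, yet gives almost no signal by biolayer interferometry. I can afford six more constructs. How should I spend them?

Give each of the six a single disulfide, and scatter the positions. Put two in or beside the motif, two midway along the bundle and two at the remote end. Make sure one uses only scaffold residues to join the far ends of your two grafted helices. Select positions at bonding distance and leave the contacts intact.

Spending all six around the motif could miss the winner. A far-end pair has improved apparent affinity over tenfold in a designed three-helix graft, outdoing closer pairs, although the parent already melted near 70°C. That is a single established case, so let your measurements pick the site.

Isolate each monomer and verify it on a non-reducing gel. Run concentration series for all six, the parent and interleukin-4, without dropping any on the basis of melting temperature. A failed cytokine control means the assay needs repair. If the control works and nothing improves, check that the disulfides formed before moving them or redesigning.

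Otherwise, confirm the best affinity in solution, rerank there if the gain is lost, and advance the tightest binder.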